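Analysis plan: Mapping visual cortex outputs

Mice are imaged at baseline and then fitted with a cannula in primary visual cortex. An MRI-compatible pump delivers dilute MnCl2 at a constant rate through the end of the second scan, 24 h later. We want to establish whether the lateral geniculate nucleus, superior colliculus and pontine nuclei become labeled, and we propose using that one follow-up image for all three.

A lone late scan can understate direct targets when a brief nanoliter injection runs out and clearance overtakes supply. Here the pump is still running during imaging, so the source does not empty and the usual endpoint is appropriate.

We will align and normalize both images, calculate 100 × (S(24 h)/S(baseline) − 1) from each region's mean intensity, and test enhancement across animals. We will confirm delivery in each mouse and report which targets are labeled. We will make no claim about peak timing, which would require a pilot series for this infusion.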